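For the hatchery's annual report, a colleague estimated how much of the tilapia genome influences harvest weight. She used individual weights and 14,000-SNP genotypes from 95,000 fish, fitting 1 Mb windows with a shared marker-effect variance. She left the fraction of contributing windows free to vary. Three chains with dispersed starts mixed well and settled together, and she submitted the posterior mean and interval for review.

The analysis is appropriate as submitted. I checked the balance of markers and phenotypes, since a large excess of markers can make this model include almost all windows, even when chains agree. Had that been the case, I would have requested an estimate from an evenly thinned panel, held constant in the final fit. Here fish outnumber markers almost sevenfold, so that concern does not apply. Her shared variance is suitable for learning the fraction, and her convergence checks are sound. She should report the direct estimate, along with her window definition and priors.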